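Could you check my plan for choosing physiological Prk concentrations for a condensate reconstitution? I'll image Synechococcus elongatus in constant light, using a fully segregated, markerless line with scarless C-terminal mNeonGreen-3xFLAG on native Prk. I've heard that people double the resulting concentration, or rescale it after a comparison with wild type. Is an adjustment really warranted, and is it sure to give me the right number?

Yes, it is warranted. Under your conditions, tagged Prk sits at around half the wild-type level. Dividing by a measured tagged-to-wild-type ratio corrects that, whatever the cause. Doubling only approximates the answer for your line.

Get the ratio from matched replicate cultures, using dilution blots probed for native Prk and normalized to total protein. A ratio near one needs no adjustment.

Meanwhile, centre your titration on twice the imaging concentration, and include both the unadjusted value and points well above double. Use the measured ratio to choose which point you call physiological.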